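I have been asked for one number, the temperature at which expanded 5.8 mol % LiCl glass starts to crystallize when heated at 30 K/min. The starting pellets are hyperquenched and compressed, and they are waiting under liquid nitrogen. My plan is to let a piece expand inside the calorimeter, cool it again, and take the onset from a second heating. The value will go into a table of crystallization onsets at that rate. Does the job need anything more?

I should run the ordinary rescan and read the onset from it.

This composition does give me pause, because its compression step, large halo shift and exotherm near 140 K resemble water's polyamorphic transition, though it seems only to be relaxing. Had I been asked for the mechanism, I would pressure-anneal it alongside pure water, see whether its first heating lacks the separate lower glass transition, and follow the diffraction as it warmed. Different labs get different results, so I would have to check that on our own material, and a large 140 K step in the rescan would not answer it.

But the table asks only when the expanded glass crystallizes. The expansion is over before the second heating begins, and I read the onset in the same way whether it was sudden or gradual. My steps are these.

1. I will calibrate the temperature scale at 30 K/min, since the onset depends on heating rate.
2. I will fill the pan under liquid nitrogen and move it into the precooled instrument, keeping frost out.
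3. I will heat at ambient pressure to just past the broad exotherm near 140 K. Stopping there expands the glass without crystallizing it. This step needs the most care, because ice formed now would compromise the measurement.
4. I will anneal for 30 minutes at 128 K and then cool, so that each piece has the same thermal history.
5. I will reheat at 30 K/min, through the glass transition and on through the crystallization peak.
6. I will take the onset where the extrapolated baseline before that peak meets the tangent to its leading edge, and repeat on fresh pieces to see the scatter.

The value goes into the table as the crystallization onset of the expanded glass, with its heating rate and preparation beside it.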